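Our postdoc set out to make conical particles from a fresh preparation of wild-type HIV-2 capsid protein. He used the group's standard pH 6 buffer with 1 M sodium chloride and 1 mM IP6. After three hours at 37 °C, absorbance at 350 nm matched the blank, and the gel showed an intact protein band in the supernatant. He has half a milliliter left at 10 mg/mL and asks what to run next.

Most people would double the salt and leave the tube over the weekend. That will probably waste protein, because NaCl appears to inhibit HIV-2 capsid assembly, and even 3 M with IP6 can yield nothing. His clear solution is therefore weak evidence of a bad preparation.

The useful change is to replace chloride with 1 M glutamate, which should cloud the mixture within minutes. Acetate is not a dependable alternative. He should also move to pH 7.0 for cones and tubes, since the acidic buffer used for HIV-1 cones steers HIV-2 toward small spheres.

For 50 µL, he needs 20 µL of 2.5 M potassium glutamate, 2.5 µL of 1 M HEPES and 1 µL of 50 mM IP6, each at pH 7.0, plus 0.5 µL of water. The 26 µL of protein goes in last. After an hour at 37 °C, he should examine a stained grid to distinguish ordered particles from aggregate.

Experience with this anion effect is mixed, so he should confirm it with an otherwise identical NaCl tube.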